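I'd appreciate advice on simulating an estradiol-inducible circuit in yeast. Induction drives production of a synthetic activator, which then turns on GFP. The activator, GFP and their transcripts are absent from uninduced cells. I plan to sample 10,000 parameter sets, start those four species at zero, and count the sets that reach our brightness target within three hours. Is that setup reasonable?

Yes. An empty start is a concern when it omits regulators that cells already express. In the von Dassow segment polarity model, omitting ci, ptc and their proteins hides most sets able to pattern, so they are started at each set's steady state outside the en stripe.

Your four species are absent before induction, making zero their real initial condition. Preloading the activator would give the simulation a head start that your yeast lack. Keep the zeros, add estradiol at time zero, and count the sets that reach the target within three hours.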